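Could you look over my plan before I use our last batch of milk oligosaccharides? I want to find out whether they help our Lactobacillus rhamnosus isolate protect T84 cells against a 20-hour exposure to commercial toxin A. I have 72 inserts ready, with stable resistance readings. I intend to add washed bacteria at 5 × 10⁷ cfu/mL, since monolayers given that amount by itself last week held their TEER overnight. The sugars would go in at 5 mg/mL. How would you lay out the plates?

I would spend those inserts on an inoculum series built around 10⁵ cfu/mL. Your planned dose lies where protection by the pair can disappear, and last week's check cannot clear it, because an excess of bacteria may lower TEER only once toxin is present.

Run 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, each with and without sugars, in quadruplicate. Add toxin-only, sugar-only and 20% MRS reference wells. All of these get toxin two hours after treatment, at a dose leaving about 20% of baseline TEER in unprotected wells. Keep some inserts untreated, and check that the sugars alone give under 10% protection.

Express each reading as R, final over baseline TEER, and score protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin). Subtract both single-treatment scores from the combined score and take the inoculum with the largest remainder.

Keep wells that turn yellow, and don't add buffer, since protection can coexist with pH 5. Evidence for 10⁵ is narrow and your isolate may differ, so save enough sugar to repeat the winner.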